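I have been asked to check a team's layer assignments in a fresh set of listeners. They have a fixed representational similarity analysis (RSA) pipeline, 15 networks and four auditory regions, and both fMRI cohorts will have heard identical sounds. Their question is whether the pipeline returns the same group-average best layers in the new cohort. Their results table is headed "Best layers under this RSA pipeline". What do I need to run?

I should rerun their pipeline unchanged and compare cohorts. I would add regression if they were tying regions to layers in general, since in auditory fMRI the two metrics agree only weakly even though each replicates closely. But they ask only about new listeners, and their heading already restricts the result to RSA. Sampling variability is the whole question, and replication tests it directly. I'll correlate the cohorts' mean depths across the 60 network-region pairs, inspect the depth differences, and send back the result under their existing heading.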